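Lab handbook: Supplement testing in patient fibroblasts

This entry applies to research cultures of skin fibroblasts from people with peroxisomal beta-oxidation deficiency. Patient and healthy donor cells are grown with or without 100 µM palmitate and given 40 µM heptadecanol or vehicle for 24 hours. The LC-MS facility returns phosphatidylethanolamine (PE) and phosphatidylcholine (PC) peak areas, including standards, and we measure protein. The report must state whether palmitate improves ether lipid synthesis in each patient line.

1. Keep PE and PC in separate columns throughout. Palmitate can restore ether PE in deficient cells without changing ether PC, while markedly lowering labeled ether PC in healthy cells. Pooling understates fold recovery and lowers the benchmark, and PC alone can hide a response.
2. Assign PE(O-39:7) as primary and PC(O-37:4) as secondary. Verify that both are abundant and accumulate with labeling time, because the divergence is known only from HeLa cells under one condition and fibroblasts may differ.
3. Compute (marker area / class standard area) × standard amount / mg protein, using the matching 14:0/14:0 standard. Use arbitrary units, because response varies among species.
4. Deduct the corresponding value without heptadecanol, so that only new incorporation remains.
5. Score improvement from the rise in the patient's own PE value. Show untreated and supplemented donor values alongside it, because treatment can move the reference too.
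6. Check that other labeled ether PE species agree, since one peak can mislead. If palmitoyl diacyl PC rises as other PC species fall, suspect altered PC composition before reporting pathway inhibition.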